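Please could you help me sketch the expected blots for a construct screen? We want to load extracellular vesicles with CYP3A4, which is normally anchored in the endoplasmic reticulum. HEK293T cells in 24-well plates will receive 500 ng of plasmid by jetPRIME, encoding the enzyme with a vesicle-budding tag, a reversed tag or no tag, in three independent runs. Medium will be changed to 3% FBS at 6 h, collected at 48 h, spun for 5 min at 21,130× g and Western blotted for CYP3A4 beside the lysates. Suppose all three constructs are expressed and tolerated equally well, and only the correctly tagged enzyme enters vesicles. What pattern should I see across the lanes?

The medium lanes depend on what survives your spin. Five minutes at 21,130× g removes cells, large fragments and some large vesicles, but leaves most small vesicles in the supernatant. Small ER fragments from dead cells could also remain and carry CYP3A4. However, with equal expression and tolerance, that background should be similar for all three constructs. It would have to rival tag-driven export to hide the difference, which is unlikely in healthy cultures because most dead-cell material pellets.

Detection in unconcentrated medium is the other consideration. As a rough estimate, a well making a few hundred nanograms of enzyme and exporting several percent into 500 μL would supply a few tenths of a nanogram to a nanogram per 20 μL lane. A good antibody can detect that, although it may need a longer exposure than the lysates. The 3% FBS also contributes roughly 15 μg of albumin per lane near 66 kDa, which may distort a nearby band but should not favour any construct.

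I would sketch a strong band of similar intensity in all three lysate lanes. Untagged CYP3A4 should run at about 57 kDa, with the tagged and reversed-tag versions level with each other and higher by the mass of the tag. The tagged lysate need not look depleted, since export may remove only a small share.

For the cleared medium, draw one distinct band in the correctly tagged lane, at about the same size as its lysate band and probably weaker. Leave the reversed-tag and untagged lanes blank or with faint, similar traces, and expect that pattern in all three runs. The blot itself would show tag-dependent release, which is enough to choose the construct for vesicle isolation.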